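What else, besides the thing it is named for, can raise a percentage?

Neanderthal ancestry can look commoner where human chromosomes are seldom reshuffled, as though selection had favoured it. The probable reason is that inherited segments stay longer in those regions, and software finds long segments more easily.

A DNA vector can seem to enter more cells simply because it encodes a brighter fluorescent protein. With a dim protein, weakly expressing cells probably vanish into the background glow. In both cases, something incidental lifts one group's score.

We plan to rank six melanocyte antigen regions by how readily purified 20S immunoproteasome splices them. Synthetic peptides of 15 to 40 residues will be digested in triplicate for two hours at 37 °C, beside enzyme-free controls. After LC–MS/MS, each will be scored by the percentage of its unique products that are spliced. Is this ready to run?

The substrates differ in length as well as sequence, and length may sway this score as segment size and brightness sway the others. The direction has to be known: with constitutive proteasome, the spliced share tends to fall as substrates lengthen, although possible pairings multiply. About half of products retaining an original end are spliced, against roughly 13% of internal ones, probably because end fragments need only one cut and feed splicing preferentially.

Suspect, then, that the shortest peptides will rank too high. A reporter can be swapped, but a linear peptide always has ends, so amend the analysis before starting.

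1. Search undigested substrates for synthesis errors, especially deletions, and exclude products sharing their junctions. Digested impurities mimic splicing and escape enzyme-free controls.
2. Call a product terminal if any part includes the substrate's first or last residue, and internal otherwise.
3. Plot each class's spliced share against length. If immunoproteasome behaves similarly, both should stay fairly level while the terminal fraction falls.
4. Rank on internal products, and confirm key ones with independently synthesized substrate.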